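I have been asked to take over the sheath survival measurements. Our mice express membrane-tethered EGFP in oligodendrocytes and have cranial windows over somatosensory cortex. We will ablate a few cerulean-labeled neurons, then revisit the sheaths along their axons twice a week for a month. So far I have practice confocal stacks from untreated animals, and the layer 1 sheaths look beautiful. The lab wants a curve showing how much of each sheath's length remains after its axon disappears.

My first thought is to keep the confocal, but those practice stacks only prove that it sees healthy sheaths. Without its axon, a sheath can become bright pieces joined by thin, dim membrane. Confocal imaging can miss those connections, and I would record every missed micrometer as lost myelin. Dividing by baseline won't help, since the dimming comes later. I need two-photon excitation from the first session onward.

I'll use 950 nm to avoid exciting the cerulean, although 920 nm would otherwise do. A 20×, 1.0 NA water objective and 1.5 µm z-steps will work. Before starting, I'll set power, averaging, and detection threshold on pilot sheaths whose axons are already gone, making sure their faint bridges stand above background.

At baseline I'll pick sheaths running roughly parallel to the pia and save their traces, then use neighboring structures to align those traces with each later stack. I'll trace on projections of about eight slices. Wherever I see a break, I'll raise the contrast and go through the slices individually.

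Bright pieces and their dim links count as one sheath. I'll subtract only shortened ends and signal-free gaps longer than about 1.5 µm, a cutoff that is just a working convention. Each point on my curve is then 100 × current length / baseline length.

If we want compaction too and can use spectral confocal reflectance, I'll merge the 448, 488, 552, and 638 nm reflections and divide reflective length by EGFP length. That gets its own plot, because reflectance can fall within a day while membrane persists.

The evidence for the confocal bias is only qualitative, so I'll image some degenerating and healthy sheaths both ways in one session. A shortfall confined to the degenerating ones will estimate our bias, bearing in mind that two-photon imaging may miss some membrane too.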